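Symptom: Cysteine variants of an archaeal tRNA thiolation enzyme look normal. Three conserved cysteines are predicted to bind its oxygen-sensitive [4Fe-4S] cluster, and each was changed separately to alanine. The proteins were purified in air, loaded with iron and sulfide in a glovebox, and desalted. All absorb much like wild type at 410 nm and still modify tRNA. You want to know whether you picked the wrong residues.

Likely cause: The residues may be correct. Excess iron and sulfide can probably fill a site that lacks one ligand, giving almost normal absorbance and perhaps two-thirds of normal activity.

Remedy:

1. Purify fresh proteins with equal air exposure, and scan them before adding iron. Divide each variant's A410/A280 by the wild-type ratio. A weakened site shows most clearly at this stage.
2. Make the three double variants and the triple, and check that they fold. The triple is your candidate negative control.
3. Reconstitute every protein identically, desalt, and rescan at matched concentrations. Use the triple to estimate nonspecific absorbance.
4. Assay equal amounts of protein in the linear range, with enough replicates to detect a 30% drop.

Interpretation: A low initial ratio that recovers on reconstitution, together with activity that declines from singles to doubles to triple, supports your assignment. Confirm the cluster type by EPR and by iron and sulfide analysis. Evidence for this tolerance is limited, and many enzymes are inactivated by one substitution, so let the full series decide.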